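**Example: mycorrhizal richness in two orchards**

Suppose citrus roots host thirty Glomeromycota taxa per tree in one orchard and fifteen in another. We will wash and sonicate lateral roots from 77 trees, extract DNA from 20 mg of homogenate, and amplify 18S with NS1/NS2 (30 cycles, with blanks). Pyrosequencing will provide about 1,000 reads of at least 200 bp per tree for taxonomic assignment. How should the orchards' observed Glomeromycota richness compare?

Observed richness depends on how many of the 1,000 reads belong to Glomeromycota. NS1/NS2 are general eukaryotic primers that amplify citrus 18S readily. Washing and sonication remove surface material but leave the host, whose ribosomal genes are highly repeated and whose tissue dominates the homogenate. Thirty cycles will broadly preserve that imbalance, and blanks cannot correct it.

As a rough estimate, Glomeromycota might supply 0.1% to a few percent of templates, giving between one and a few dozen reads per tree. With ten reads and perfectly even communities, thirty taxa would yield about 8.6 observed taxa, and fifteen would yield about 7.5. Realistically uneven abundances would lower both figures. Recovering most of the thirty would take hundreds of mycorrhizal reads, meaning a substantial share of the whole library.

Both orchards should therefore show low, similar richness, probably a handful of taxa per tree and sometimes none, with most reads being citrus. The twofold difference will be largely lost, and heavier colonisation in the poorer orchard could reverse the ranking. The remedy is to use mycorrhiza-selective primers such as AMV4.5NF/AMDGR or AML1/AML2, confirm the on-target fraction in a few samples, and compare richness at equal Glomeromycota read depth.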